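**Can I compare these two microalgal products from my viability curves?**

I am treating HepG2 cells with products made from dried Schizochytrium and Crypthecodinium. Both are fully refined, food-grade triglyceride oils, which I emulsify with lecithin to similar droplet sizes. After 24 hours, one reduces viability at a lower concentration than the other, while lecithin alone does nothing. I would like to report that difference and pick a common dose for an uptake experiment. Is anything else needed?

You can compare the curves in the normal way. The extra preparation sometimes needed for microalgae applies to crude homogenates of dried cells. Those carry water-soluble leftovers from the growth medium, possibly salts, which can inflate toxicity by a different amount for each powder. Washing the intact biomass in isotonic medium before homogenising addresses that.

You are using fully refined oils. Oil separation and refining have already removed the biomass and its water-soluble residues, so an aqueous wash would serve no purpose here.

Normalise each curve to its lecithin control, fit the dose responses from independent experiments, and report the estimates with confidence intervals. Describe the result as a difference between these two oils, whose fatty acid composition, antioxidants and freshness may all differ. As with any polyunsaturated oil, prepare emulsions fresh and limit their exposure to air.

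For uptake, choose a concentration comfortably tolerated with both, such as half the limit of the less tolerated oil. Then verify that the cells stay viable for the duration of that assay.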